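Reading quickly, I'd take a blank SUMO blot to mean that a protein carries none of this small tag. Yet an assembly that survives the gel's detergent can conceal its SUMO, presumably within leftover structure. Prolonged incubation in concentrated loading buffer separates the subunits and lets the antibody in.

Fixed brain sets a similar trap. Astrocytes expressing the reporter GFP can stain faintly beside bright neurons until the section is heated, probably because fixation obscures the binding sites. Both times, poor access passes for low abundance.

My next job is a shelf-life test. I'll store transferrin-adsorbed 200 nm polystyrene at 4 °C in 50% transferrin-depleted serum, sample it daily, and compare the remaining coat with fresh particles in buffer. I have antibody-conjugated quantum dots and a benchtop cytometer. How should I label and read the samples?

I too want an amount from a binding signal, with only one group in surroundings that could hide the sites and so lower the count. In place of subunits or crosslinks I have serum proteins, which probably gather loosely over the transferrin. Labelling straight from storage would suggest that the coat collapses on day one.

Even depleted, 50% serum leaves only about 5–20% of the buffer signal from epitopes that are all still there. I shouldn't need heat or detergent, since washing reverses this effect.

So I'll wash the stored particles, then label in buffer with saturating probe for an hour at 37 °C. I'll read every tube near 10¹¹/mL with fixed settings, letting many particles make up each event so that scatter exceeds the blank. At the outset I'll also label directly in serum to size the drop, and read prelabelled, washed particles in serum to exclude quenching. Only a deficit that survives washing will count as possible coat loss, and I'll check that on a gel.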